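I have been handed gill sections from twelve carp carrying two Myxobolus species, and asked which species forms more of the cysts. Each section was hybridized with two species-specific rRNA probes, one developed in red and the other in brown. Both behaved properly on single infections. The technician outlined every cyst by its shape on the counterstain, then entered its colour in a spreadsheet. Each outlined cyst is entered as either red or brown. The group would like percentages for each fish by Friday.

My first thought is to divide the red count by red plus brown. Can I trust that denominator?

It goes wrong when a parasite enters the count only if a species probe labels it. A probe can pass its controls and still miss parasites in a mixed infection, which inflates the other species' share. With counts like that, I would need a genus-wide probe on an adjacent section from every fish, and I would report any shortfall as unassigned.

But these cysts were found by shape, before colour was considered. A cyst missed by both probes would be sitting in the spreadsheet without a colour, and there are none. Nor does any have both colours. The two counts already account for all the cysts, so further staining has no gap to reveal.

I will calculate red/(red + brown) for each fish, take the remainder as the brown species' share, and give the cyst totals alongside so that people can see which percentages rest on small numbers. Friday is fine.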